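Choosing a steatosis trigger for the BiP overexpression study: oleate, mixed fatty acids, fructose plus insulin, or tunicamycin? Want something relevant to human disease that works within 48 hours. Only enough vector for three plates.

Use mixed fatty acids, at 2:1 oleate to palmitate on about 1% fatty acid-free BSA. This models the fatty acid oversupply that provides most liver fat in human disease, and 500 µM total gives clear droplets within 24 hours. The palmitate supplies some ER stress for BiP to act on.

Oleate alone is better for studying benign storage, but causes little stress. Fructose plus insulin suits lipogenesis questions, though it is often weak within 48 hours in hepatoma cells. Tunicamycin is a poor disease model but a useful positive control, at about 1 to 2 µg/mL for 16 to 24 hours.

Before spending any vector, test 100, 250, 500 and 750 µM on untransduced cells. Choose the lowest dose that raises both lipid and spliced XBP1 or CHOP with viability above about 80%. Heavy loads drive fat storage regardless of ER stress and can hide rescue by chemical chaperones, so they may hide BiP's effect too. Oleate buffers palmitate stress, so move to 1:1 if those markers stay flat.

Then use the three plates as three independent experiments, each comparing BiP and control vector under BSA, mixed fatty acids and tunicamycin. If wells allow, add a lower fatty acid load with and without tunicamycin, to see how much lipid stress adds and whether BiP prevents it. Allow 24 to 48 hours for expression, and reserve wells to confirm it. Read stress markers around 8 hours after treatment and lipid per cell at 24. If BiP blunts the tunicamycin response but leaves fatty acid steatosis unchanged, you still have an interpretable result, though only for the loads tested.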